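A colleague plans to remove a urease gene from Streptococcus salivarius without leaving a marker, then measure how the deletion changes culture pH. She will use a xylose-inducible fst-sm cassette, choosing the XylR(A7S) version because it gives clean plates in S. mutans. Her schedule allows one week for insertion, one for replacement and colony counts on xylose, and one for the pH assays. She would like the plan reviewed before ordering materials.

The schedule assumes that xylose will stop unedited S. salivarius from growing, and clean S. mutans plates cannot establish that. A7S and A7T are both strong in S. mutans, yet at spxB in S. gordonii DL1 only A7T works, by a margin of about a thousandfold. That ranking is known for DL1. For S. salivarius she needs her own, and should allow for neither version working.

I recommend adding a week after insertion. She should place several variants, including A7T (IFDC4), at the urease locus and sequence each cassette completely in its new host. Several independent clones per variant should then be diluted and plated with and without 1% (wt/vol) xylose. The unmodified parent and a working S. mutans strain belong on the same batch of agar.

A clone is acceptable if it grows normally uninduced and loses roughly a thousandfold or more in colony count on xylose. If none qualifies, she should make an independent rebuild, then turn to another variant or selection method. I would approve the plan with the replacement step starting from the best passing clone.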